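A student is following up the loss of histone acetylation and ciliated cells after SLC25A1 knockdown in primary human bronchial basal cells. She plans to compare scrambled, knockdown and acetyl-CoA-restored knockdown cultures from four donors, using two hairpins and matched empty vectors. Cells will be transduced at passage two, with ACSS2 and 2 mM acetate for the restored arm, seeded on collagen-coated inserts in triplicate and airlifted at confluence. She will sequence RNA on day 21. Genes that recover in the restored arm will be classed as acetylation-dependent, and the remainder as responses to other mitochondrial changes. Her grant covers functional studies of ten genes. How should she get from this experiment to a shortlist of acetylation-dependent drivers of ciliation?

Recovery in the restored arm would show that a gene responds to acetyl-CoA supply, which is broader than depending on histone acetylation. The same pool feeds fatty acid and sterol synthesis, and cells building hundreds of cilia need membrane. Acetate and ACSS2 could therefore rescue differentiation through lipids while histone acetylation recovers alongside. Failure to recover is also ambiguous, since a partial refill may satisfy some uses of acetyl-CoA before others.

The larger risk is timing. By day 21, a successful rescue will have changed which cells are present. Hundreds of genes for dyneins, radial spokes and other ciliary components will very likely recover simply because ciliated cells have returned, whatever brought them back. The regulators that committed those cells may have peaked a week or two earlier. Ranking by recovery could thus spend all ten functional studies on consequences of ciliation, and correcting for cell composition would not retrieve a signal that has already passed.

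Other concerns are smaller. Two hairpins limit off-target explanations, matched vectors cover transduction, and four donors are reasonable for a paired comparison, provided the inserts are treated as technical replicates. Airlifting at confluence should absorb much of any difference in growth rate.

That leaves the label on the third arm. It is called restored, but has anyone shown that it restores ciliation? It supplies acetyl-CoA through a different enzyme and substrate from the blocked route, so equivalence is an assumption. Only experiment reveals the direction of the problem, and the evidence so far is limited: ACSS2 plus acetate can deepen the loss of ciliated cells even while total acetyl-CoA goes up. The two sources may feed distinct pools, though that remains an inference. Failure to recover there would not exclude acetylation dependence.

She should hold the sequencing until a small pilot has scored day 21 ciliation in knockdown cells given either the acetate bypass or citrate plus the transporter SLC13A5, which basal cells barely express. Citrate is the likelier rescue, although probably a partial one. Once it is verified, she should use it for early RNA sequencing and spike-in H3K27ac mapping across the four donors, choosing ten regulators that lose both signals with each hairpin and regain them with citrate. Genes that stay down remain unclassified.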